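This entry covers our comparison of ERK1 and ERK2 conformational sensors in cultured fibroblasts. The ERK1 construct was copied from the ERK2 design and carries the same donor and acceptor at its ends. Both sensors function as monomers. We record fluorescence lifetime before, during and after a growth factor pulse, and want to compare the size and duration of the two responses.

Most people would begin by subtracting the baseline, measuring the peak and fitting the recovery, and that is the right approach here. Transferring a tagging design calls for assembly checks when the response depends on a multimer. In CaMKII, for example, tags that spare α appear to disrupt β, which should curtail the phosphorylation between neighbours that prolongs activity. Our sensors function as monomers, so that concern does not apply and no sizing runs are needed.

1. Image both constructs on the same days with the same temperature, laser power and stimulus. Differences in these conditions can change the response independently of the isoform.

2. Choose healthy cells with similar, moderate expression. Dim cells give noisy lifetimes, while heavy expression can perturb signalling.

3. Record a stable baseline and subtract its mean from each trace. This separates the evoked change from variation in resting lifetime.

4. Include vehicle-treated cells and cells treated with a MEK inhibitor. The former reveal drift, and the latter show whether the signal depends on the expected pathway.

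5. Measure the peak change and calibrate it against each sensor's maximal response. Two sensors can convert the same degree of activation into different lifetime changes.

6. Fit the falling phase to ΔL(t) = A exp(−t/τ) + C, where A is the decaying amplitude, τ is the decay time and C is any remaining offset. Inspect the residuals, and use time to half recovery if one exponential fits poorly. Both measures are independent of signal scale.

7. Summarize cells within each independent culture, then compare constructs across cultures. Cells sharing a dish are not independent replicates.

8. Report the differences in calibrated amplitude and recovery time with confidence intervals, so that readers can judge their precision. If the controls behave as expected, interpret them as usual in terms of the two isoforms.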